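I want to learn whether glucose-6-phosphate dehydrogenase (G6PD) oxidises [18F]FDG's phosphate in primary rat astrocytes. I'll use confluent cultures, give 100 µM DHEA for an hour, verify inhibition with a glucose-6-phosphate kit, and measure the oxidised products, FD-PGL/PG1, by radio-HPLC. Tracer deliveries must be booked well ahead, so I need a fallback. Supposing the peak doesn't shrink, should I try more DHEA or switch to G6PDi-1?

Notice that your verification and your experiment follow different molecules in different surroundings. A compound that slows an enzyme on its usual substrate may spare, or even favour, a modified one, and whole cells add changes in delivery and clearance.

Your kit could therefore show strong inhibition while the fluorinated product builds up. This can happen in cancer lines, where either drug can raise both FD-PGL/PG1 and uptake even though G6PD knockdown lowers the metabolite. The explanation is uncertain and other groups' results are mixed, so astrocytes need their own test. The danger is that two agreeing drugs would persuade you to dismiss the right enzyme.

Book the next delivery for knockdowns. Silence G6PD and hexose-6-phosphate dehydrogenase in separate cultures, and choose the day by blotting for both, starting around 72 hours. Label for an hour in 1 g/L glucose and see which loss reduces the peak. Meanwhile, assay lysates with FDG-6-phosphate alongside glucose-6-phosphate, with and without DHEA, because the kit alone cannot say which way the drug will push tracer metabolism.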